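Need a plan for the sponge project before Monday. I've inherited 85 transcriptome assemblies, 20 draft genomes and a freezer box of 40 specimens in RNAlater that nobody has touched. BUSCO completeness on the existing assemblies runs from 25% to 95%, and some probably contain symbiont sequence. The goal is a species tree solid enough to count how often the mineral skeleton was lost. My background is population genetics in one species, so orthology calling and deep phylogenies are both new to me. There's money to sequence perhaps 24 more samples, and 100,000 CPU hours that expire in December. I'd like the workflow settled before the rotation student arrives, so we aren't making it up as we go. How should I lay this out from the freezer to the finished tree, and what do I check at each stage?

Audit what you have, sequence to fill the gaps, and build the tree from a few hundred clean orthologs. Start extractions early, because sequencing can take two months.

1. Score skeleton type and verify identifications and vouchers. Keep siliceous spicules and calcareous skeletons separate, since they have different origins.
2. Screen the assemblies, using BlobToolKit for genomes and DIAMOND searches for transcripts. Remove clear non-animal sequence and check for cross-contamination.
3. Predict proteins with TransDecoder or, for genomes, BRAKER. Keep one isoform per gene and rerun BUSCO. Aim for at least 50% completeness, but retain poorer samples from crucial lineages.
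4. Choose the 24 specimens to cover skeleton-free lineages and their likely mineralised relatives, as these determine the count. Check RNA integrity, keep voucher tissue, and order 30 to 50 million 150 bp read pairs per poly(A) library. Assemble with Trinity and clean as above. If the RNA is degraded, try shotgun DNA sequencing.
5. Run OrthoFinder with several outgroups, align with MAFFT, trim lightly, and prune paralogs with PhyloPyPruner. Aim for 300 to 1,000 genes, each in at least 70% of taxa, and inspect unusually long branches. Single-copy BUSCO genes are a simpler fallback if time is short.
6. Infer a concatenated IQ-TREE phylogeny under LG+C60+F+G with the PMSF approximation, plus an ASTRAL tree. Check that key nodes survive removing fast sites and poor samples, because bootstraps can be high on wrong branches.
7. Count losses by stochastic mapping in phytools, comparing equal-rate, unequal-rate and irreversible models across plausible trees. Report a range.

I'd provisionally allow 25,000 CPU hours for assembly and cleaning, 15,000 for orthology and gene trees, 35,000 for species trees and 25,000 for reruns. Have the student take 12 existing samples through the whole pipeline first to test those estimates, then process the rest while sequencing is under way, so a delay won't cost you the allocation.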